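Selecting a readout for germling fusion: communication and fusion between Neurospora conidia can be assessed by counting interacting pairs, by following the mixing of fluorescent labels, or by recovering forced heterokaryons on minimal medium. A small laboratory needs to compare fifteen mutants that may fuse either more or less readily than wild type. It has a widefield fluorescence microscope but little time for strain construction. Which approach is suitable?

Count interacting pairs. It needs no strain construction and can detect changes in either direction.

Harvest conidia from cultures of the same age, about seven days old, and filter out hyphal fragments. Spread roughly 3 million on a 9 cm plate of Vogel's minimal agar, incubate at 30 °C, and examine agar blocks at 40× by DIC or brightfield. Score at least 100 germlings per strain, blind, on three separate days, always alongside wild type. Record the percentage growing towards or attached to a partner, counting only those with a neighbour within about 15 µm.

Sample at around three, four and six hours, because increased fusion is easiest to see before wild type plateaus. Record germination separately so that slow starters aren't mistaken for fusion mutants.

Contact doesn't prove fusion, so confirm the interesting mutants by label mixing. Pairing each with an existing wild type of the same mating type and background expressing cytoplasmic GFP avoids any construction. Prestain the mutant with a wall dye such as calcofluor white to identify it, then look for GFP entering it. This tests fusion with wild type, so testing self-fusion still requires a labelled mutant.

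Forced heterokaryons are better for detecting very rare fusion, but need complementary auxotrophic markers and also reflect later growth, making them a poor first screen here.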